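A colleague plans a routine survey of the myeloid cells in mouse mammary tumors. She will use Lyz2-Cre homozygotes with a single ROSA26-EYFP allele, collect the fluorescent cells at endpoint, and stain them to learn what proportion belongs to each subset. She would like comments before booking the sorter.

Collecting fluorescent cells first could skew her proportions. With this reporter plus stabilized β-catenin, one mammary model shows labeling in roughly one tumor neutrophil in five and one tumor monocyte or macrophage in two. Lung looks better, with more of its neutrophils and virtually all alveolar macrophages positive. Findings vary among labs, so she should measure labeling in about three of her own tumor-bearing mice against a Cre-negative control. I recommend that she calculate composition from surface markers on all live cells and report YFP within each subset.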